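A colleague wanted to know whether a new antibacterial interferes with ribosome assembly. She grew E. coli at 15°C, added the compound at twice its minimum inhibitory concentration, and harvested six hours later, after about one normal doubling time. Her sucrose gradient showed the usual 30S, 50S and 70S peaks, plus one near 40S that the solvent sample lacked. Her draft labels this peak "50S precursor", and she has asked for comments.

The label is premature. Large-subunit precursors do sediment near 40S, but a drug with no ribosomal target can put material there too. Vancomycin can do so under these very conditions, possibly through lysis. Evidence for that effect is limited and its cause unconfirmed, so she should check it in her own strain.

She should repeat the experiment with solvent, vancomycin and chloramphenicol beside her compound, without expecting either antibiotic to give a normal trace. The most useful change is earlier sampling. She should add [14C]-uridine with each treatment and record radioactivity and A260 at five minutes, one hour and six hours, tracking turbidity and RNA release throughout. If cells lyse or vancomycin produces a peak, comparisons must rest on earlier samples.

A convincing precursor appears early, contains immature 23S rRNA, and carries assembly factors such as DeaD. Its label should also enter mature particles after washout and a chase with 1000-fold excess unlabeled uridine, allowing about three hours. Until she has that evidence, the figure should say "unidentified ~40S particle".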